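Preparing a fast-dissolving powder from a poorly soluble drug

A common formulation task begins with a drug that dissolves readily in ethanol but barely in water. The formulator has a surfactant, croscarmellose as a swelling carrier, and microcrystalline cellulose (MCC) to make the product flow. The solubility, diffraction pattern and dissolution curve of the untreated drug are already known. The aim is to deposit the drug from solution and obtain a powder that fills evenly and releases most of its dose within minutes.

It is tempting to wet and dry all the solids together. However, drying a drug solution with MCC can either slow or accelerate release relative to a dry blend. Where it slows release, holding the MCC back until after drying can roughly double the amount dissolved early on, even when extra surfactant achieves nothing. Begin with this order.

1. Dissolve one part drug and 0.25–0.75 parts polyoxyl 40 hydrogenated castor oil in minimal ethanol.
2. Knead with about 2.5 parts croscarmellose alone.
3. Dry for a day at 40 °C and sieve to roughly 0.3–0.85 mm.
4. Blend in dry MCC until Carr's index, 100 × (tapped density − bulk density) / tapped density, is near 20% or below. This may take ten parts.
5. Select the surfactant level from early dissolution.

Next, prepare two comparators: a dry blend, and an identical composition with MCC added before drying. Use the same granule sieve fraction, run dissolution in triplicate, and compare the amounts released at about ten minutes. High equilibrium solubility and low drug crystallinity cannot replace this test, because a powder can have both and still release slowly.

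Similar solubility with slower release may indicate a matrix effect. Look for aggregates by electron microscopy, and estimate cellulose crystallinity as 100 × (I22.5 − I18) / I22.5, using X-ray intensities at those 2θ angles with copper radiation. Aggregates and raised cellulose crystallinity are clues whose causal role is unproven.

Support for this recipe is limited to ezetimibe, and laboratories disagree about the effect of MCC, so let your own comparison decide. Surfactant-free media, soluble fillers, less MCC or finer granules may alter the ranking. Gains in total exposure in vivo may be much smaller than gains in dissolution.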